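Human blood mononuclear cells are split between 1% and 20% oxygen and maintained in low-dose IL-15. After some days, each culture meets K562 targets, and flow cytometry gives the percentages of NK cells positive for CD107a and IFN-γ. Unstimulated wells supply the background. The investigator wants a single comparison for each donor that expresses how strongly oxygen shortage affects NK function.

Harvest whole PBMCs on day 3 for these markers, and reserve day 7 for killing or proliferation. The comparison is R = H/N, the background-subtracted hypoxic response over the normoxic one. Early on, hypoxia lowers H, so R is below 1. Later, normoxic cells divide and apparently lose cytokine output, lowering N. Waiting a week thus pushes IFN-γ's ratio above 1 without requiring recovery. CD107a also equalizes, for less clear reasons, while killing stays impaired. Enriched NK cells stay near 1 on both days. Evidence is limited, so pilot both harvests.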